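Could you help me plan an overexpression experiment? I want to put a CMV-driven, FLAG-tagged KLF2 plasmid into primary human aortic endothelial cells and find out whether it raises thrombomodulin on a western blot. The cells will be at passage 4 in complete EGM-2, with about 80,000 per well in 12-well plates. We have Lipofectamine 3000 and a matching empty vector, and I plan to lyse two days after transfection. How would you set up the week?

Plan on adding the TBK1/IKKε inhibitor MRT67307 and keeping it on after the complexes come off. In these cells, Lipofectamine 3000 with a CMV plasmid gives barely any overexpression, so unchanged thrombomodulin could simply mean that you made too little KLF2. The drug raises transgene protein about four- to fivefold.

1. Seed the cells the day before transfection.
2. Prepare complexes with 2.5 µg DNA per million cells, which is 0.2 µg for each of your wells. Prepare the empty vector in the same way.
3. Just before adding the complexes, bring the medium to 5 µM MRT67307. Empty-vector wells get identical drug exposure throughout.
4. Add the complexes and incubate for 4 hours. Avoid leaving them overnight, which may kill these cells even with the drug present.
5. Rinse, then add complete EGM-2 **again containing 5 µM MRT67307**.
6. At about 24 hours, wash the drug out and return to ordinary medium. Expression persists, and longer treatment adds nothing.
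7. Lyse at 48 hours and blot for FLAG, thrombomodulin and a loading control.

Step 5 is the one to protect. Pretreatment alone gives no gain, and neither does treatment confined to the 4-hour transfection, so feeding with plain medium after the rinse throws away the benefit. The drug may relieve suppression by cGAS–STING DNA sensing, but that explanation is unproven, so don't swap in a STING inhibitor. Doubling the DNA is no substitute either, as it gives no reliable gain in cells seeded the day before.

The increase is in total protein, and many cells may remain untransfected, which would dilute a thrombomodulin response in the lysate. Confirm a clear FLAG band, then judge thrombomodulin against the drug-treated empty vector. Make up the drug-containing replacement medium before you start, so that it is ready at the rinse.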